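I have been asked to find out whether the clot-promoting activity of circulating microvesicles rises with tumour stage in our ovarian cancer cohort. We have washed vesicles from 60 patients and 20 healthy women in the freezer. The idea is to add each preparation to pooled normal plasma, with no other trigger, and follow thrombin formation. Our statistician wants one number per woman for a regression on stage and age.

The regression depends on my measuring the weakest samples properly. Even with corn trypsin inhibitor and added phospholipid left out, the pool's tissue factor pathway inhibitor (TFPI) will hold those vesicles back. Their curves will start late, repeat badly and often remain unfinished at 90 minutes. That means no endogenous thrombin potential and an inflated peak, because the alpha-2-macroglobulin correction is missing. Keeping those peaks would distort the slope, while dropping them would remove the low end of my range.

So I will incubate the thawed pool with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL, and use it in the calibrator wells too. With that brake off, background activation matters, so I need the pool drawn into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, with the first tube discarded.

The supporting evidence is limited, so I will first confirm flat treated blanks and finished healthy-donor curves. Then the statistician gets peak thrombin, with a note that it is not a validated predictor of anyone's thrombosis risk.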